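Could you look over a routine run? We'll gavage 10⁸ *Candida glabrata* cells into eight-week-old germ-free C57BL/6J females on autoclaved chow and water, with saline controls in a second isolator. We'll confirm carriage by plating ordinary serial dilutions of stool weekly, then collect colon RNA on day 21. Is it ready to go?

Spread to the controls would be the usual concern, but your second isolator deals with that.

I did pause at colonizing without antibiotics, because an incoming organism can be kept scarce, or driven out, by those already there. In conventional mice this yeast may sit near 10³ CFU/g of cecum for three weeks, low enough for diluted samples to miss. Even that comes from just one facility, and other labs see clearance within days, so anyone using conventional animals should check with a sensitive plain-water pilot.

Such resistance requires resident microbes, however, and your mice have none. An antibiotic would have nothing to remove, and there are no bacteria to hold the yeast near the detection limit. Run it as written, with one gavage, unmedicated water and your weekly dilution series.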